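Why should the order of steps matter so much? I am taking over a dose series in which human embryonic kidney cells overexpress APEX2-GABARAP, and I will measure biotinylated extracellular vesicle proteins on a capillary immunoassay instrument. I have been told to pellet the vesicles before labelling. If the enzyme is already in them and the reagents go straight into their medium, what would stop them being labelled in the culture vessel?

The cause is unsettled. The vesicles may simply be too small and dilute, or the serum, medium or cells may consume the reagents or quench the radicals. The outcome is clear, though: dosing these cultures labels the cells and leaves the vesicles without detectable biotinylation. Swapping gels for capillaries does not alter that chemistry.

Pelleting covers both explanations, since it concentrates the vesicles and removes the cells and most medium. At every dose I will collect untreated medium, clear, concentrate and precipitate it, then label the intact pellet separately, alongside a no-peroxide pellet.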